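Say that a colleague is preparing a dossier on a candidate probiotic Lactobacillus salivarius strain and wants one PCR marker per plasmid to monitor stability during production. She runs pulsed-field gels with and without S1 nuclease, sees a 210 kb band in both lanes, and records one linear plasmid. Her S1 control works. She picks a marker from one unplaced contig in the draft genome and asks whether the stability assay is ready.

Assigning one marker per band could leave a plasmid unmonitored. In this species, a similarly sized circle can stay in the well until S1 opens it, then run with the visible plasmid. A working S1 control does not exclude this.

She should blot both lanes, wells included, with a unique probe for each candidate replicon. A signal moving from the well onto another plasmid's band means two plasmids. The word "linear" also needs testing: one cut far from the putative ends gives two shorter fragments if linear, and one full-length fragment if circular. She should then design a marker for every confirmed replicon.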